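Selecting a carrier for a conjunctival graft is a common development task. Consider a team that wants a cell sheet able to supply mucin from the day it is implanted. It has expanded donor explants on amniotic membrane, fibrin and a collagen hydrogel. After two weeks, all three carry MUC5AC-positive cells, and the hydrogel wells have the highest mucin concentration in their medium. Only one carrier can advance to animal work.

Carriers should be ranked only after continuing synthesis has been established. A higher concentration may simply reflect more cells. Moreover, outgrowths can stain and shed mucin, perhaps from old granules, when MUC5AC mRNA is no longer detectable and little intact protein survives.

Split each donor's tissue among the carriers, reserving fresh epithelium as the standard. Collect explant-free outgrowths at days 7 and 14. The decisive measurements are MUC5AC transcript, normalized to several stable genes, and the smear from about 500 kDa upward on a reduced blot, per microgram loaded. Express both as fractions of the fresh value, since transcript can fall a thousandfold in about a week under poor conditions. Also determine cellular and secreted mucin by lectin assay, using uniform collection periods and correcting for cell protein.

Advance the carrier that best preserves transcript and intact protein while maintaining storage and secretion. If every carrier loses transcript, none qualifies. Supporting evidence is limited, so acceptance limits must come from pilot donors and replicate cultures. These criteria do not predict recovery after implantation or apply to grafts supplying progenitors that mature later.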